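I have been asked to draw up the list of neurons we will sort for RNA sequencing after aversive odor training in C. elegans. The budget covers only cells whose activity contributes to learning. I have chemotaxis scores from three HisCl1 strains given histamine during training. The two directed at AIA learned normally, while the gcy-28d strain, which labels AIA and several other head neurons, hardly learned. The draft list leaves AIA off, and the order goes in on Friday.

I can't drop AIA yet. Other neurons may cover for it when it alone is silenced, so the cleanest strains could be giving false negatives. I'll keep the gcy-28d strain and express sense and antisense HisCl1 RNA under the long ins-1 promoter, sparing AIA while the rest stay silenced. A parallel knockdown of the GFP marker will check for spread. If learning returns on histamine, AIA belongs on the list as part of a circuit, though it may be dispensable alone. The sequencing order should wait for that answer.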